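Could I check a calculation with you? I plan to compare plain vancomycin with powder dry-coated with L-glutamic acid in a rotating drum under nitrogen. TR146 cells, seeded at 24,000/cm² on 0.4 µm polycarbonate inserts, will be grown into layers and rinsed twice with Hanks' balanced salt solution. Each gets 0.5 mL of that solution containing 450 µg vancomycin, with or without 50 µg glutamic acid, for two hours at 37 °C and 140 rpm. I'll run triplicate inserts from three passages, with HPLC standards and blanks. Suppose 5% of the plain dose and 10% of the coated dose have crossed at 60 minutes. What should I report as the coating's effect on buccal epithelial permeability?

Apparent permeability is flux divided by area and donor concentration. Both arms start at 900 µg/mL vancomycin on identical inserts, so the permeability ratio follows the fractions transported: 10% divided by 5% gives 2.0. Allowing for donor depletion gives ln(0.90)/ln(0.95), or about 2.05, a negligible correction.

The main concern is that damaged layers would also pass more vancomycin. To explain the difference, the added glutamic acid would have to injure them enough to contribute as much flux as the entire control layer. However, 50 µg in 0.5 mL is only about 0.68 mM. That adds little osmolality, and standard Hanks' solution, with about 4 mM bicarbonate plus phosphate, should keep the pH near neutral. An hour of such exposure is unlikely to harm this epithelial line. Vancomycin concentration, rinsing and shaking are shared by both arms, so they do not themselves explain a difference. Electrical resistance readings before and after would document barrier condition, but injury is not the likely reading.

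A second consideration is that the coating dissolves before transport. The experiment therefore measures the effect of the glutamic acid it delivers, without showing that coating outperforms simple mixing. This limits the mechanistic claim but leaves the formulation comparison valid.

The result to report is an approximately twofold increase in apparent vancomycin permeability across TR146 layers over 60 minutes, with 45 µg transported versus 22.5 µg. If the inserts are 1.12 cm² and transport is roughly linear, the coefficients are about 1.2 × 10⁻⁵ and 6.2 × 10⁻⁶ cm/s, respectively.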